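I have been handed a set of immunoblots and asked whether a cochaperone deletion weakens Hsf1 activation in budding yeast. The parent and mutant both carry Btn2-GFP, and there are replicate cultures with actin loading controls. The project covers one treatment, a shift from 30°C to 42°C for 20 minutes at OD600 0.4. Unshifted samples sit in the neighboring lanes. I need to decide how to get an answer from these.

These bands arise when Hsf1 drives BTN2 transcription and the tagged protein accumulates. Would I also need a synthetic heat shock element driving lacZ? That matters across stresses, since Btn2 can miss peroxide and lacZ can miss starvation, although reports conflict and I would check that locally. Here the only treatment is heat in exponential cells, which either type reports well. Btn2-GFP is enough. I will normalize to actin, divide shifted by unshifted signal, check that the parent induces, and compare the mutant with it across replicates.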